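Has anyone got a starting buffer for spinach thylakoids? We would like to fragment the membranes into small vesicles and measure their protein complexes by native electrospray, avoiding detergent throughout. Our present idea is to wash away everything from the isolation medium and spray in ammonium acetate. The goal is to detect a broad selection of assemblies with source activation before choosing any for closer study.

Start with 500 mM ammonium acetate containing 5% (v/v) glycerol, at about 300 μg/mL protein. Wash out the sugar and salts as planned, then add the glycerol last. For 200 μL, use 60 μg of membrane protein and 20 μL of a 50% stock in the same buffer. Measure protein for this calculation, since thylakoid concentrations are often quoted as chlorophyll.

Stopping at the clean buffer is the natural choice, but with E. coli vesicles it leaves many species undetected that appear when glycerol is included. Complexes reaching several hundred kilodaltons can then be released by source activation alone.

Thylakoids are organellar and very rich in protein, and whether the advantage carries over to such membranes is an open question. Reserve a little of your preparation without glycerol and count its resolved species using a matched emitter and the same voltages. If a buried subunit is missing from either spectrum, it may still be in the membrane.

Make up the main sample with 5% glycerol, and continue with it unless the reserved portion does better.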